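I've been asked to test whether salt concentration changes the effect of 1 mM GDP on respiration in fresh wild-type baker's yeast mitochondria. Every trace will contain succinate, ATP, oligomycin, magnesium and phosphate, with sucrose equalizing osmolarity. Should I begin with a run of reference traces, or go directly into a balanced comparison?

Osmotic differences come to mind, but the sucrose covers those. More interesting is pooling the earliest reading with later ones, since no ordering can divide a one-off response between groups. GDP can stimulate these mitochondria about 2.3-fold once, then about 1.25-fold for hours, which normally means setting the first trace aside and establishing the plateau.

But that extra respiration comes from phosphorylating the ADP generated from ATP and GDP. My medium contains oligomycin, so ATP synthase is blocked from the first trace onward and the pattern doesn't apply. GDP may actually lower the rate by 10–15%. I'll go directly into the balanced comparison, measure each response from its own baseline, and include every trace.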